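It is easy to dismiss an antiplatelet drug that fails in a mouse stroke model. But when the artery is blocked with bare nylon, withdrawing the thread can restore most flow unaided. There is probably little clot for even a good drug to treat.

It is just as easy to decide that cultured neurons have glucose to spare, because they tolerate a reduced supply. Add an inhibitor of sugar breakdown, and that reduction can kill. Both verdicts come from tests that ask too little.

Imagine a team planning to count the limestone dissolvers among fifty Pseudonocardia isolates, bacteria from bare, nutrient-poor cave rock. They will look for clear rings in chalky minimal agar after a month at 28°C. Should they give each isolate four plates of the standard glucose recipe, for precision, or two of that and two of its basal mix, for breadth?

The first design repeats one comfortable setting, and repetition cannot uncover a trait that appears only in adversity. Scarcity is the missing challenge here, as the clot and the inhibitor were above, so the count could come out far too low.

Related bacteria give grounds for suspicion. In cave Streptomyces, glucose can hide most dissolvers on minimal agar, although it encourages dissolution on dilute nutrient agar. The suppression has no known explanation, and may not extend to Pseudonocardia.

The second design checks this. The team should pour minimal agar with 2 g/l calcium carbonate, leaving half sugar-free and giving half 5 g/l glucose. If sugar mainly suppresses, more isolates should clear only without it than only with it. A ring on either medium should count as positive.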